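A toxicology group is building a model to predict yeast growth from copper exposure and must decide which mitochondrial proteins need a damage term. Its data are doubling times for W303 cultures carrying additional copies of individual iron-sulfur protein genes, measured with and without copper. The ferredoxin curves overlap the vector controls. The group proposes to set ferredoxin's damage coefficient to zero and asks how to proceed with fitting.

Consider how overlapping curves could arise. Let A be a protein's activity relative to what growth requires, s the fraction surviving copper, and g the growth rate everything else permits under that exposure. A simple illustration is:

growth rate = g × min(1, sA).

Raising activity f-fold gives:

gain = g × [min(1, fsA) − min(1, sA)].

Whenever sA is at least one, the gain is zero despite real damage. These curves therefore cannot justify a zero coefficient. A mild host defect could bring sA below one and expose a gain.

This explanation is unproven, but it fits ferredoxin protecting Hap1-defective BY4741 and not Hap1-proficient cells. It leads to the following procedure.

1. Reduce the reserve by moving to BY4741. Preserve antioxidant defenses, whose loss introduces effects outside this equation. Methionine sulfoxide reductase loss erases rescue, while SOD2 deletion reverses it, probably through released iron.
2. Raise f using pCM190 without doxycycline. Use supplemented yeast nitrogen base with 2% glucose, since forcing respiration could shift the bottleneck.
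3. Lower s by titrating copper nitrate, starting near 0.6–1.1 mM, until vector controls divide slowly.
4. Follow exponential cultures from OD600 0.1 at 30°C, with and without copper, in three or more independent experiments.
5. Compute rates as ln(2)/doubling time. Report gains over vector both directly and divided by qRT-PCR fold overexpression.
6. Lower A directly with partial loss-of-function alleles, using barely inhibitory copper. This can expose the target even in W303. Also restore HAP1 in BY4741, remembering that lost rescue does not imply absent damage.
7. Assess damage independently, because pathway neighbors can improve growth too. Load iron-55, remove free label, incubate with or without copper, and measure label per amount of immunoprecipitated protein.
8. Verify that overexpression restores Rli1-dependent ribosomal subunit export.

Assign damage terms from this combined evidence and fit each background separately. The host effect rests on ferredoxin and copper alone, so pilot two backgrounds before modeling another stressor.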